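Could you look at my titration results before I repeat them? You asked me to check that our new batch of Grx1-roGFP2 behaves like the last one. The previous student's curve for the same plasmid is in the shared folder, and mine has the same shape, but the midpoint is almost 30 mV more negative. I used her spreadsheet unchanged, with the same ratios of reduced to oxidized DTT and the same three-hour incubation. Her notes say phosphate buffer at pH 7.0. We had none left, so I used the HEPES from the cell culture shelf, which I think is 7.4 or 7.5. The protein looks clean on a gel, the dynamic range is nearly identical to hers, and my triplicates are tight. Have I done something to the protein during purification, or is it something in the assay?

It's almost certainly the assay, and my best bet is that you had less reduced DTT than the spreadsheet assumes. A clean protein with a normal dynamic range is unlikely to have been damaged.

The pH is tempting, because half a unit is worth about 30 mV. However, DTT and roGFP2 shift almost equally with pH, so the same mixtures should give nearly the same curve. It only explains your result if a pH correction was applied to one set of numbers and not the other. Check this first by plotting both datasets as fraction oxidized against the DTT ratio. If they overlay, the difference is in the calculation and your batch is fine.

If they don't, check the stocks. A 30 mV shift with the same shape means a roughly tenfold error in the ratio, which suggests a dilution slip or badly degraded DTT. Measure the reduced stock with Ellman's reagent, allowing two thiols per molecule, and recheck the oxidized DTT calculation.

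The next candidate is air oxidation during the three hours, which is faster at higher pH and without EDTA. Only a few percent of the DTT is reduced at the midpoint, so small losses matter, although this tends to steepen the curve too. Running Ellman's on a midpoint mixture before and after incubation will tell you.

For the repeat, use freshly dissolved DTT, about 10 mM total, with 1 µM protein in degassed buffer containing 1 mM EDTA. HEPES is fine if you adjust it to pH 7.0 at the assay temperature. Keep the tubes sealed, ideally under nitrogen, and read at one and three hours to check for drift. Expect a midpoint around -280 to -290 mV, depending on the DTT reference value.

If any of her protein is left, run it alongside yours, since matching curves would settle the batch question. Otherwise, if the shift survives fresh reagents, sequence the plasmid and check the protein's intact mass.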